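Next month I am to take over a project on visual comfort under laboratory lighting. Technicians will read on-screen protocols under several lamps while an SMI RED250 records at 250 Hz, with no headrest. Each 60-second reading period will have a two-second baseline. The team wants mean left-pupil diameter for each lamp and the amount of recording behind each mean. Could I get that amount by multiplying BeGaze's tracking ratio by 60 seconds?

I should count the usable left-eye samples myself, in every reading period and every baseline. Head-free RED250 recordings contain long gaps labeled as blinks, and BeGaze doesn't subtract those from its ratio. Many incomplete trials pass, and a score close to 100% can coexist with losing around a third of one eye's signal. My multiplication would credit those periods with seconds I never recorded.

Before filling or smoothing anything, I'll count samples that have a positive diameter and lack a blink label. Dividing by 15,000 gives reading coverage, and dividing the baseline count by 500 gives baseline coverage. I'll also note the longest blink in each.

Should the losses amount to everyday blinking, I'll keep the ratio screen. Should they be large or last several seconds, I'll follow an 80% screen by rejecting periods with any blink above 5,000 ms. Baselines will need 200 valid samples and no blink above 500 ms. These are working choices whose advantage over alternatives isn't established. They can cost over a third of otherwise accepted trials, so I'll schedule spare periods.

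I'll report the seconds left after removing zeros, blinks and 100 ms on each side of every blink.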